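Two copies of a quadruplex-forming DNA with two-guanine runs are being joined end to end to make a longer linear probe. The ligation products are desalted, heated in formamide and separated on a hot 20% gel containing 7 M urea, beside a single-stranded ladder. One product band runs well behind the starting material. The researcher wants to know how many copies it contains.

The interpretation follows from what sets a molecule's speed. In a cold native gel containing potassium, both size and folding matter, and loop topology can make a two-tetrad monomer run among multimers. Here the sample is desalted and the gel is hot and denaturing. The tetrads are melted and noncovalent partners are separated, so ordinary sizing applies.

Each unfolded chain carries nearly the same charge per nucleotide, and the mesh hinders longer chains more. Over a limited range, this makes distance d approximately linear in the logarithm of length N:

d = a − b log10(N).

Measure the ladder bands that bracket the product and fit a and b. Rearranging gives the product's length:

N = 10^((a − d)/b).

Divide by the starting strand's length and round to the nearest whole number, since base composition causes small deviations. The unreacted strand provides a convenient check of the ladder. A ratio near two identifies two covalently joined copies, and the band can be reported as the intended product.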